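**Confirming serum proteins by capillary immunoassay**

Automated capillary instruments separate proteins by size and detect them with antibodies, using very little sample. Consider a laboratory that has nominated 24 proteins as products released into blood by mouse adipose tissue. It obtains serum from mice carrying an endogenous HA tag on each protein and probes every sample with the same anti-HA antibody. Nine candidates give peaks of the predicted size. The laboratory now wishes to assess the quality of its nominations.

Run at least five independently established serum proteins, also endogenously HA-tagged, through the identical procedure. Choose them to cover the candidates' range of abundance, size and processing, because a panel of plentiful proteins flatters the assay.

The raw fraction, nine of 24, reflects both the quality of the list and the sensitivity of detection. Whatever the instrument, a tag may impair secretion or be cut away, and weak signals may sink into background. Tag-based detection can miss half or more of true proteins, but evidence for that figure is thin, so measure it locally.

Count only reproducible peaks of the right size that are absent from untagged serum and exceed leakage from an intracellular tagged control. If k of n established proteins pass, sensitivity is s = k/n and the false-negative rate is 1 − s. Retain every failure in n, and troubleshoot if none passes.

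A wholly correct list should yield about 24 × s detections. Nine would be unremarkable at 40% sensitivity, whereas at 90% it would suggest false nominations or easier controls. Neither agreement with the panel nor abundant mRNA settles an individual blank.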